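When you break one thing on purpose, how do you know that nothing else broke? The protein ATG2A holds two membranes together and passes lipids between them. Mutants meant to stop only the passing can, on limited evidence, also lose their grip. Their failure in cells therefore makes a weaker case for lipid transfer than it seems to.

Protein engineers meet something similar in trypsin, a digestive enzyme switched on by clipping off a leading segment. Replace that segment with a new clipping site, and both yield and activity suffer, possibly because the original also helped folding. The new site takes the blame. In each case, two changes are mistaken for one.

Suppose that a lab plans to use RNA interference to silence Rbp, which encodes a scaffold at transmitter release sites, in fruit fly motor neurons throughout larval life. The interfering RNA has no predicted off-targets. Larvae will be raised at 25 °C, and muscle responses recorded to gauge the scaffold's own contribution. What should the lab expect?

Again, a tool is being trusted to subtract one item from an interdependent set. Rbp is the intended loss, like lipid transfer, and its neighbours are the unexamined grip. Transmission should drop steeply, but crediting it all to Rbp risks exaggeration.

What analogy cannot supply is that the extra losses here involve other genes. Silencing Rbp roughly halves the messenger RNA for the release factor Unc-13, and depletes its protein almost as much as targeting it directly. Two further partners, cac and Rim, also fall, possibly through shared regulation.

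The lab should therefore measure all three alongside Rbp in sorted neurons, against matched controls, and stain for Unc-13A at release sites. If partners are down, it should describe the weak transmission as the result of a combined perturbation.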